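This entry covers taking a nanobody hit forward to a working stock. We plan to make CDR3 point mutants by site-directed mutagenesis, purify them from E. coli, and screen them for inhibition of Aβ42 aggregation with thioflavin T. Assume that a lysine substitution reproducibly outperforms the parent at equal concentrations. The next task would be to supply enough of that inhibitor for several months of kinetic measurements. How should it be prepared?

1. **Identify the material behind the hit.** Extra testing is needed when an improvement is found with a chemical adduct and a similar natural residue is proposed in its place. In DesAb-Aβ(3–9), adding cysteamine to dehydroalanine at position 138 gives better Aβ42 inhibition in vitro, which T138K does not reproduce. In this screen, the winning protein already carries encoded lysine. Production will make the same molecule, so no adduct or chemical treatment control is called for.

2. **Sequence the plasmid and bank the clone.** This ties every later batch to the protein that was screened.

3. **Scale up with the same host and purification.** Consistent preparation keeps the stock comparable with the screening sample.

4. **Confirm intact mass, purity and concentration.** Kinetic comparisons depend on accurate nanobody:Aβ42 ratios.

5. **Run the routine batch assay beside the parent.** This catches activity lost during handling.

6. **Aliquot and freeze the stock.** Single-use portions avoid repeated thawing. Adopt the expressed lysine mutant as the working inhibitor and begin the kinetics.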